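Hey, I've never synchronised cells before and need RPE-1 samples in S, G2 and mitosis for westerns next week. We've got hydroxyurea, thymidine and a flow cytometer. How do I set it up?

I'd use a single thymidine block and release, since hydroxyurea tends to cause more DNA damage. Pilot the timings this week.

1. Seed at 20 to 30% confluence, including an asynchronous control.
2. Next day, add 2 mM thymidine for 20 to 24 hours.
3. Wash three times with warm PBS and add warm complete medium.
4. Harvest at roughly 2 to 4 hours for S and 6 to 8 for G2. Shake off rounded mitotic cells around 8 to 12 hours, pooling several dishes.
5. Fix some of each in cold 70% ethanol for propidium iodide/RNase flow. G2 and mitosis both read 4N, so also blot for phospho-H3 Ser10.

For more mitotic cells, borrow nocodazole and add 100 ng/ml from hours 5 to 12. If release is poor, try 150 to 200 nM palbociclib for 24 hours instead and retime the harvests.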